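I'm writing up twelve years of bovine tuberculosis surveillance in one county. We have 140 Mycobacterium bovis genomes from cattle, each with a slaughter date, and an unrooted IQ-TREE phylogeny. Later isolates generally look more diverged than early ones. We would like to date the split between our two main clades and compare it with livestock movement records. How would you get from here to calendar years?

I would put the effort into the root, because your deepest split depends on it. The default in TreeTime, like rtt before node.dating, selects it by regressing divergence on date as though isolates shared no history. Even clocklike data can then fail model checks a quarter of the time or more, and knowing the rate does not cure it.

1. Convert branch lengths to substitution counts. Treat any regression as a first look at temporal signal.
2. Let BactDating infer root and dates together with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search will also do.
3. In DiagnoDating, run the posterior predictive check with false discovery rate correction, and test residuals on posterior trees.
4. Should either fail, look at the outlying branches and consider weak signal, uneven rates or population structure.

If collaborators require TreeTime, give it the root from step 2 and keep it fixed. That workaround is untested, so repeat the checks. My failure estimate reflects simple simulated populations and cannot tell you how far your date would shift.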